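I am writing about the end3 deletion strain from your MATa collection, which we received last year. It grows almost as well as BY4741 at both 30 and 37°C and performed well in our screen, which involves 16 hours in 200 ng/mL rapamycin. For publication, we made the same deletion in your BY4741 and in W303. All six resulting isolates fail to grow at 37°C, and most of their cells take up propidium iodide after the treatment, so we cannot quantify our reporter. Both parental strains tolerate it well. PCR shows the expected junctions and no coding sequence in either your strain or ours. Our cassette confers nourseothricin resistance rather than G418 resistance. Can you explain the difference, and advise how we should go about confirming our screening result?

The likeliest explanation is that the collection strain has acquired a suppressor mutation or an extra chromosome. Loss of END3 normally causes temperature sensitivity, and severe actin-patch mutants tolerate overnight rapamycin poorly, so your six isolates are behaving as expected. Faster-growing variants can take over a sick strain during propagation, and junction PCR would not reveal them. The different marker is very unlikely to be responsible. Your hit may still be real, since a suppressor can restore fitness while leaving the screened defect.

I would confirm it with acute depletion and an early readout:

1. Use an auxin-inducible End3 degron in a TIR1 strain, preferably tagging its partner Pan1 too. Add 250 µM auxin 90 minutes before rapamycin, verify depletion throughout by blotting, and include vehicle and an untagged control with auxin. Loss of Lucifer yellow uptake would show that depletion is functionally sufficient.
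2. Shorten the assay, since acute depletion can also kill overnight. Measure the reporter and propidium iodide staining after 0, 2, 4, 6 and 8 hours in rapamycin, including the fresh deletions grown at 25°C and the parents treated identically. Use only time points with roughly 90% viability and a measurable wild-type response. If your reporter is too slow, score an earlier step (for ER-phagy, Atg11 puncta colocalizing with Atg40 at 0 and 3 hours) and measure overnight degradation in a milder mutant such as myo5Δ.
3. Transform the new isolates and the collection strain with END3 on a centromeric plasmid, alongside empty vector. Restored growth at 37°C and survival in rapamycin would confirm that your phenotypes come from the deletion. If the plasmid also reverses the screening phenotype, that result depends on END3 loss, at least in that background.
4. To test for suppression, cross the collection strain to BY4742, dissect about 20 tetrads at 25°C and test the G418-resistant spores at 37°C. A single unlinked suppressor should leave about half temperature sensitive. Sequencing with read-depth analysis can then identify the mutation or aneuploidy.

Please treat the screening result as provisional until it holds in viable, independently made cells. If it appears only in the collection strain, check whether it follows the suppressor in the cross, and report the discrepancy in your paper. Freeze your new isolates promptly and retest them at 37°C before key experiments, because they can acquire suppressors too.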